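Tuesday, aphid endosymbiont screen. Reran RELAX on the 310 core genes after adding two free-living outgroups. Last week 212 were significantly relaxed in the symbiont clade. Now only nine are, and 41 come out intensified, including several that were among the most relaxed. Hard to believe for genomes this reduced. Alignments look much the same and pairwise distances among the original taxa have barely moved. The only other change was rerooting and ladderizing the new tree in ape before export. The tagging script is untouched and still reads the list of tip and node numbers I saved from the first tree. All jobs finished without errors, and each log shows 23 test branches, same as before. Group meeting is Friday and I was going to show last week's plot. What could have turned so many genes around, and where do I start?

My best bet is that I tagged the wrong branches. The script uses tip and node numbers from the first tree, and adding outgroups and rerooting changes ape's numbering. The old list would still tag 23 branches, so that count proves nothing. If symbiont branches landed in the reference set and free-living ones in the test set, that would explain both the lost signal and the reversals.

I'll start by plotting a tagged tree that RELAX actually read, with test branches coloured, beside last week's. If the tags have moved, I'll select symbionts by tip name, find their ancestor with getMRCA and tag its descendants after all tree manipulation, treating the stem as before. The script should stop if that clade contains any free-living taxon, which also catches a bad root. Then I'll try five of the flipped genes before relaunching all 310.

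If the tags are right, I'll rerun those five with the new outgroups unlabelled and the original reference set specified explicitly, since long outgroup branches could distort the reference omega distribution.

Last week's plot is fine for Friday provided its tags check out, labelled as preceding the added outgroups. Today's numbers stay out until this is resolved.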